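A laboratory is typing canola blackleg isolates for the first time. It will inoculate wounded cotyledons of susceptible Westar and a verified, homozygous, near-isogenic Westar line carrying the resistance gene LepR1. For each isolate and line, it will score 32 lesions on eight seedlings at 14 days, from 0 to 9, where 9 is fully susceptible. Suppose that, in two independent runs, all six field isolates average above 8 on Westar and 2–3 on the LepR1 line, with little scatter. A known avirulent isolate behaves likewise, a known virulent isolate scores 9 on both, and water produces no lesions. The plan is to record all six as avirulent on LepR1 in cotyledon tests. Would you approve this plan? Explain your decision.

I have a gap of five to six points on a nine-point scale, and I need to see whether anything besides LepR1 recognition could plausibly produce it.

Weak inoculum would give small lesions, but the same isolates score above 8 on Westar. That score is near the ceiling, so it could hide some variation in aggressiveness. Still, a merely slow isolate should be slow on both near-isogenic lines, and these have almost finished destroying one while remaining confined on the other. Fourteen days was evidently long enough for disease to develop.

Could the resistant line be generally hard to infect, or the seed wrong? The known virulent isolate scores 9 on it, and the line is verified and homozygous. A second resistance gene carried along with LepR1 is conceivable, but nothing here points to one, and both reference isolates behave as expected. Those references, together with the clean water controls, also answer my concern about a laboratory wounding and scoring for the first time.

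The 32 lesions are not independent, so I count eight seedlings per line. Even allowing a standard deviation of a full point between seedlings, the standard error of the difference is about half a point. The gap is roughly ten times that, and it appeared in two independent runs.

What about a mixed culture? A substantial virulent fraction should produce some large lesions among the 64 scored per isolate on the resistant line, and the low scatter argues against that. A rare variant could escape notice, but would not change the phenotype being recorded. Nor is six out of six suspicious: if 80% of the local population were avirulent, that would happen about a quarter of the time.

Finally, I know cotyledon reactions need not predict adult stem canker or establish which allele the fungus carries, but the proposed wording claims neither.

None of these alternatives holds up, and I am confident in the call. I would approve the plan as written and record all six as avirulent on LepR1 in cotyledon tests.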